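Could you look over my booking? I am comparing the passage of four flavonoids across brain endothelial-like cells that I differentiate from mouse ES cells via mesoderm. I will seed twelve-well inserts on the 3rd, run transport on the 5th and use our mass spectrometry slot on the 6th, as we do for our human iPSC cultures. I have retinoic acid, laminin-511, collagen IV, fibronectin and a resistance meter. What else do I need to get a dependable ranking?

What stands out is that you have mouse cells on a human timetable. On the 5th they will still be leaky, which could conceal differences among your flavonoids. Their junctions take about a week to mature, so move transport to the 10th or 11th and book the spectrometer afterwards.

On the 3rd, seed 1 × 10⁶ cells/cm² onto collagen IV/fibronectin (80 and 20 µg/mL). Leave the laminin-511 aside, because it would cost you about half your resistance.

Feed every day, weekend included, with 10 µM retinoic acid present throughout. At each feed, subtract the blank insert's resistance and multiply by membrane area. Expect only around 150 Ω·cm² on the 6th, and keep going. Dose when readings flatten, five to ten days after seeding, choosing inserts that reach 300 Ω·cm². This guidance has a narrow basis, so let your readings overrule the calendar.

Include a similarly sized, non-transported marker, since that threshold is unverified for small molecules. Rank by filter-corrected permeability, 1/Pe = 1/Papp − 1/Pblank, and confirm the order in animals.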